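This guidance is for assigning genetic sex to sheep from shotgun sequencing using Rx, the ratio of X coverage to mean autosomal coverage. Theory predicts 1.0 for females and 0.5 for males, but both sexes fall short in modern wild and domestic sheep mapped to Oar_v4.0 and filtered at mapping quality 20. Expect females to cluster about a quarter below theory, near 0.75, and males a little above 0.4. The conventional human cutoffs, above 0.80 for XX and below 0.60 for XY, can therefore leave typical ewes unassigned.

One possible cause is that the incomplete assembly lowers apparent X coverage. Another is that the mapping quality filter discards proportionally more reads from the repeat-rich X, which could happen even with a complete assembly. Calibrating Rx for your own pipeline does not depend on which is right.

To calculate Rx, divide mapped reads by length for each chromosome, using deduplicated, filtered reads, then divide the X value by the mean of the 26 autosomal values. To estimate its standard error (SE), divide the X value by each autosomal value, take the standard deviation of those ratios, and divide it by the square root of 26.

Before assigning sex, run a few known ewes and rams through your pipeline and plot their Rx alongside your samples. Look for two separate clusters, the upper at roughly twice the value of the lower, with each control in the expected group.

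If the clusters sit well below theory, the first thing to try is placing two cutoffs in the gap between them. One way to locate the clusters is k-means with k = 2, provided both are visible, since it will split even a single-sex sample. For clusters near 0.75 and 0.4, start by calling XX if Rx − 1.96 × SE > 0.65 and XY if Rx + 1.96 × SE < 0.50, leaving the rest undetermined.

The shift applies to modern sheep of varied lineages and sequencing depths aligned with BWA-MEM using this assembly and filter. For other assemblies, aligners, filters or species, ancient DNA, or coverage below about 0.4×, plot Rx anyway and check controls before borrowing these cutoffs. Conventional cutoffs remain appropriate when your clusters sit near 1.0 and 0.5.

By default, for modern sheep on Oar_v4.0 with this filter, even when there are too few to cluster, try 0.65 and 0.50 first and keep them if your known ewes and rams are called correctly.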